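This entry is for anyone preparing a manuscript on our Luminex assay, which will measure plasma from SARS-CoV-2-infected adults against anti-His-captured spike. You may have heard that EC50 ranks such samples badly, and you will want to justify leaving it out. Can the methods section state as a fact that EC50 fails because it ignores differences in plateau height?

1. Write "probably because". Losing plateau height is the likely cause, but unreliable fits to weak or noisy curves could also be responsible.
2. State the effect plainly, because it is established: EC50 agrees weakly or not at all with an independent quantitative assay, and plateaus can differ by orders of magnitude. Why they differ is unknown.
3. Report log(spike-bead signal / empty-bead signal) at 1/100, or area under the curve for titrations. Both rank samples well whichever explanation is right, so present that agreement as your justification.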